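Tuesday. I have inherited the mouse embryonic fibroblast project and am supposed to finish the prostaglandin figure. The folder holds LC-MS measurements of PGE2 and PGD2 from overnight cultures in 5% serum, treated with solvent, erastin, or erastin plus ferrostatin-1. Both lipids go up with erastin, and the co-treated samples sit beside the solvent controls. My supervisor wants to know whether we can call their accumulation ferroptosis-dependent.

First I need cells given only ferrostatin-1, so I can judge the rescue against them. The drug can lower resting prostaglandin output. If it does here, those co-treated samples could still be well above their proper baseline.

I'll rerun everything together: solvent (V), erastin (I), ferrostatin-1 (F), both (IF), and a dish without cells (M). All get 5% serum and the same night in the incubator, and I'll record cell numbers and death.

Provided F clears the quantification limit, F/V tells me how much suppression we have. For each lipid, I'll test I/V against IF/F through the two-way ANOVA interaction on logged values, and tabulate concentrations and confidence intervals. I'll believe the rescue if IF/F is near one and distinctly lower. If the fold changes match, I'll write "unresolved."

Erastin samples must also top both V and M, or I could be looking at serum lipids that dead cells failed to consume.

Afterward I'll try RSL3 and FSP1 overexpression with its own uninduced control. Neither rescue will separate peroxidation from death, so my legend mustn't either.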